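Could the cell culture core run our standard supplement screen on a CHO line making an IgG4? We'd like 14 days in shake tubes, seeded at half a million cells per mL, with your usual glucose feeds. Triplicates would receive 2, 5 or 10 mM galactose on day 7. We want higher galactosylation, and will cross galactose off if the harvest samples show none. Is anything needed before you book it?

We'd like to revisit the dosing, because your supplement closely resembles something we feed by the gram. When cells have an abundance of one substrate, a little of a second may hardly register, and the screen then understates what the second can do.

Our glucose feeds would far exceed even your highest galactose dose, so you might cross off the very additive you need. Even much larger boluses can have only marginal effects in a line that responds well once galactose supplies most of the fed sugar. Crowding out by glucose is one possibility, but the amount and schedule could matter instead. The pattern doesn't hold in every lab, so we suggest keeping your 10 mM arm to check it directly.

For the other tubes, we would exchange 10, 21, 42 or 83% of the glucose for galactose at every feed from day 7, with controls on glucose alone. At 42%, for example, a 100 mg glucose feed becomes 42 mg of galactose and 58 mg of glucose. If glucose runs out, we'll reduce the fraction, as our routine top-ups would distort the mixture. With your agreement, we'll book that version, and then confirm any hit with your production line in pH-controlled bioreactors, where the shift can be considerably larger.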